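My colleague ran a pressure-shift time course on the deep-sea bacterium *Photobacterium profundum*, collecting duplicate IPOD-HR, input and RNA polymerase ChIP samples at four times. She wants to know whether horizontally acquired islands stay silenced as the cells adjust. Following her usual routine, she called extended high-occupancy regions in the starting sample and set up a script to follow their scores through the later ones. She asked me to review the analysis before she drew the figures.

The script may be following the wrong regions. Silencer-bound DNA can be depleted from the interphase, and her starting list excludes anything that behaves this way. In the related *Vibrio cholerae*, AT-rich acquired regions overlapping H-NS often form negative domains, whereas positive domains are GC-richer and enriched for metabolic genes. Both classes are silent, so low transcription would not expose the omission. I recommend rebuilding the list.

1. Smooth the starting robust z-scores over 256 bp and 512 bp.
2. Start a domain where the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile, or its 75th for loose calls. Extend while the median remains above threshold, and stop at zero crossings.
3. Reverse the sign of every score, derive fresh thresholds, and call again, storing the classes separately. This is the essential change, since no relaxed positive cutoff will recover depleted domains.
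4. Accept negative calls only if IPOD versus input shows depletion before polymerase subtraction. Otherwise, strongly transcribed genes could enter the list through the correction alone.
5. Require low polymerase occupancy, agreement between duplicates and adequate uniquely mapped input. Mark poorly mapped repeats as missing.
6. Before any filtering on composition, compare each class with the remaining genome for AT content, mobile elements and any known binding sites, using permutations that preserve domain lengths. Inspect the sign of any established silent island, and retain both classes.
7. Follow each domain within its starting boundaries. Use rising polymerase occupancy, ideally with transcript measurements, to judge loss of silencing. An average can hide the few domains that respond.

The sign has to be established for this organism and protocol, so these will be candidates. A silencer deletion would test them. She should expect a negative domain's score to rise if the protein causing its depletion is lost.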